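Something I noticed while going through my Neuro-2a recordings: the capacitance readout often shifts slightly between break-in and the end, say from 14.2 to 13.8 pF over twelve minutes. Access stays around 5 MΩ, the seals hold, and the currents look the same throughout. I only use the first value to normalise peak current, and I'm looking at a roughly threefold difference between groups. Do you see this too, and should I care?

Drift of that size is common in whole-cell recordings, and you don't need to worry about it. Going from 14.2 to 13.8 pF is a change of about 3%, which is negligible beside a threefold difference between groups. With steady access, seals and currents, these sound like good recordings.

The readout is an estimate from the capacitive transient, so it moves a little with small changes in pipette capacitance, for example as the bath level shifts. The cell can also lose or gain a little membrane as it dialyses. Neither calls for a correction here.

Keep normalising to the first value, taken at the same point after break-in for every cell, and say so in your methods. I would only look closer at a cell whose capacitance changed by more than roughly 10 to 20%, particularly if access or leak changed with it, or the cell visibly swelled.

When you write it up, report the capacitance of each group alongside the current densities. Neuro-2a cells vary quite a bit in size, and this lets readers see whether your effect comes from the current itself or from a difference in cell size.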